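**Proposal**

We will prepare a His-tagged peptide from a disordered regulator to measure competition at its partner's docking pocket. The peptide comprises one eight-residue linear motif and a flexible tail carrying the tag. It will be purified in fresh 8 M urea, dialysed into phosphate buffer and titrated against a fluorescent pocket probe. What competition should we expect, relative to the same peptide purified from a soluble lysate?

**Review**

A reagent that has been unfolded invites the question of whether it needs a shape to work. When it does, binding can be underestimated. Fragments with an anchor and a separate weak motif are vulnerable, probably because local structure aligns the two and may not return after dialysis. They need native preparation and a direct test of pocket occupancy.

This peptide has only one short linear motif, so there is no second contact to align and no positioning structure at stake. Expect essentially the same competition constant from either preparation. I recommend proceeding as written: purify in urea, dialyse thoroughly, titrate against the probe and report the fitted constant.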